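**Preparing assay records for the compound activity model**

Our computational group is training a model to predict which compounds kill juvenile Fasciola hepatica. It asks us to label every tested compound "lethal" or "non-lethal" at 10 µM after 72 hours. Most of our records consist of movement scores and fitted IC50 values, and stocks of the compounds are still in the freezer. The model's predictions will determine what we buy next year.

1. **Assign either label only from an independent viability test.** Fully immobilised juveniles can live for days, even about a thousandfold above their motility IC50. Labels based on stillness or potency would train the model to find paralysing compounds.
2. **Mark movement-only records "survival not determined".** Supply their scores as motility inhibition. There is too little evidence to support any conversion factor.
3. **Retest at 10 µM for 72 hours, including weak inhibitors.** They may kill better than potent ones.
4. **Stain after the last movement reading.** Use three phosphate-buffered saline washes, then fluorescein diacetate at 0.5 µg/mL with propidium iodide at 4 µg/mL for 20 minutes in darkness, all at 37°C. These dyes reveal enzyme activity and membrane damage regardless of movement.
5. **Inspect the controls.** Solvent-treated flukes should be green and killed flukes red, or the labels are unreliable.
6. **Submit 100 × viable / examined, with counts and replicates.** Purely green means viable, purely red means dead, and uncertain flukes are listed apart. Agree the cutoff for "lethal" beforehand so that labels are consistent.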